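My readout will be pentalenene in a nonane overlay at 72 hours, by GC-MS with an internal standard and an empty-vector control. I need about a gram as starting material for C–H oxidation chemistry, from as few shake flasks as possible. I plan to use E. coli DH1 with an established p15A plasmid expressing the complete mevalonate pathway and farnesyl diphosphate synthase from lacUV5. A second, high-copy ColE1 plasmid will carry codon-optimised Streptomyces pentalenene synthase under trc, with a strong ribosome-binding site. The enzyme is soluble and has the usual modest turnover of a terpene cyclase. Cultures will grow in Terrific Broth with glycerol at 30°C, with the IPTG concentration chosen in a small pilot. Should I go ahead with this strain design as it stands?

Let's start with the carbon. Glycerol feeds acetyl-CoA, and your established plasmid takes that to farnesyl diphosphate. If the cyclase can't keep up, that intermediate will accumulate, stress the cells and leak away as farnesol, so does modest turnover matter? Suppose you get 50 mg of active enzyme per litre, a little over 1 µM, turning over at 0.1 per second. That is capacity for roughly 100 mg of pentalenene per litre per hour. But I picked both of those inputs, and you could easily have far less working enzyme, running more slowly. Being soluble doesn't make it abundant. You want the fewest flasks, so we need to know whether the last step still sets the pace with trc driving it.

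I can't reason my way to that answer. Experiments on making sesquiterpenes this way have found that it can, even with optimised codons and a high-copy plasmid. Putting a bacterial cyclase behind T7 tends to raise output around threefold, though only a handful of enzymes support that expectation and not all respond so well. Your planned pilot could look perfectly respectable while missing this, because IPTG turns up the precursor pathway along with the cyclase.

So I'd change the strain before you start. Keep your lacUV5 mevalonate plasmid, put pentalenene synthase under T7 on the ColE1 backbone, and move to DH1(DE3), because ordinary DH1 can't transcribe from that promoter. Run the trc plasmid beside it in the new host when you choose the IPTG concentration. Compare total pentalenene at 72 hours, using the nonane volume that actually remains, and size your gram-scale batch from that result.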